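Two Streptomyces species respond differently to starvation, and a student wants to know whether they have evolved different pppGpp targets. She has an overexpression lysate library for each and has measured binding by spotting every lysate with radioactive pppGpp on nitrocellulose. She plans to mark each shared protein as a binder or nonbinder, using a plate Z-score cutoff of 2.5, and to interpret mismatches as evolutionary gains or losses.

**1. Why might an apparent loss be false?**

GTP-binding proteins capture the probe too. They can broaden one plate's spread and push a conserved selective binder below the cutoff.

**2. What should precede the comparison?**

She should repeat both complete libraries with 100 µM unlabeled GTP, recalculate Z per plate and condition, and count wells passing either screen as candidates. Retesting only hits leaves false negatives untouched.

**3. Would that settle the remaining mismatches?**

No. How often GTP recovers missed binders is unknown, so she should measure binding with both purified counterparts.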